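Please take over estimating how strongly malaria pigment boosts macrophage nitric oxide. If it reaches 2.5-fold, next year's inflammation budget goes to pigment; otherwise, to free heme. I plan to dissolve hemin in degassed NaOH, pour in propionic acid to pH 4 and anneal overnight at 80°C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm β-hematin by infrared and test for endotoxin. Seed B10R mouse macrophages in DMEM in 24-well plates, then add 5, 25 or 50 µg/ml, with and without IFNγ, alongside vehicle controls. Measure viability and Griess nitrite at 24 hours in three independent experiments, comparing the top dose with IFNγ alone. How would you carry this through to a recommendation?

The budget depends on the size of an effect, so the synthetic material must match natural pigment in potency as well as chemistry. Several possible distortions are already covered. Endotoxin synergizes with IFNγ, but it is being tested. Bicarbonate washing removes most free heme, and viability measurements would expose toxicity. Pigment absorbs near the Griess wavelength, but the insoluble particles are removed by ordinary clarification of the supernatant.

The physical form of the product is less secure. Pouring in acid drives heme out of solution abruptly, favoring aggregates and poorly ordered solid. Overnight annealing promotes conversion to β-hematin but does not guarantee the parasite's regular crystals, which are roughly half a micrometer to a micrometer long. Infrared confirms the iron-carboxylate linkage while saying little about size or aggregation. Macrophages respond to the surfaces they contact and the particles they engulf, so preparations with similar spectra could give different responses at 50 µg/ml. Three experiments with one powder could therefore agree closely and still fall on the wrong side of 2.5-fold.

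The work should proceed with two changes. First, add the acid slowly with stirring, accepting batches only when electron microscopy and powder diffraction show dispersed crystals resembling hemozoin. Second, run purified, endotoxin-tested parasite hemozoin alongside at matched heme content. Then divide blank-corrected nitrite at the top dose plus IFNγ by that with IFNγ alone. Recommend pigment if both materials reach 2.5-fold with viability preserved, and free heme if both clearly fall short. If they disagree, the native pigment should carry the decision, and an uncertainty interval spanning the threshold should be reported as unresolved. It is quite likely that particle form affects potency, although the direction and size of any bias cannot be predicted.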